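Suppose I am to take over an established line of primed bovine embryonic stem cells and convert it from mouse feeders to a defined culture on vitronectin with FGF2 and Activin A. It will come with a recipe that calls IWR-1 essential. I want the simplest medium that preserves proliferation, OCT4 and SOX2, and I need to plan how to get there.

A label like "essential" comes from removing an ingredient in one environment and watching the markers fade. On mouse feeders, that happens within four to five passages of removing IWR-1. The inhibitor probably opposes feeder WNT, though substrate, Activin A or adaptation might also explain why cells in my intended system can manage that long without it. Since labs disagree, I have to ask my own cells.

I should get the full recipe working before subtracting anything. That means vitronectin, N2B27, 1% low-fatty-acid albumin, FGF2 and Activin A at 20 ng/mL apiece, and 2.5 µM IWR-1.

Next comes the decisive comparison, in which adapted sister cultures spend four to five passages with or without the inhibitor. I'll duplicate that pair in 3 µM CHIR99021 to activate WNT, expecting only the unprotected culture to lose its markers.

Slower growth or weaker OCT4 or SOX2 after plain withdrawal means I keep IWR-1. If the sisters match, I'll omit it for that duration, and make the change permanent only after verifying karyotype, differentiation capacity and extended stability.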